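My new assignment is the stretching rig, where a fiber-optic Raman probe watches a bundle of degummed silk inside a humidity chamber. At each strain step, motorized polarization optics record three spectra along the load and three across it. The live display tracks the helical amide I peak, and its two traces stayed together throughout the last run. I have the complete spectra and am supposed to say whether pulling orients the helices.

Those overlapping traces leave two possibilities open. The helices may be disordered, or α- and 3₁-helices may be lining up together, with one favoring each channel at 1658 cm⁻¹. The second explanation has only narrow support so far, but I can test it with bands the display ignores.

After correcting for any difference in throughput between the channels, I'll fit each step's paired spectra across 1150–1750 cm⁻¹ using linked positions, widths and line shapes. The plot I need is P = (I∥ − I⊥)/(I∥ + I⊥) against strain, using heights at 1266, 1416, 1241 and 1658 cm⁻¹. The triplicates and about 15 perturbed refits will set the error bars.

If 1266 and 1416 cm⁻¹ move clearly away from zero while amide I stays put, pulling is probably orienting both helix types. Sheet alignment could raise 1241 cm⁻¹ unaided and leak into 1266 cm⁻¹, so I'll vary the nearby widths to see whether the trend holds. I'll describe a step as compatible with random orientation only when every helical band is firmly near zero. I won't translate P into percent alignment, because it also depends on composition.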